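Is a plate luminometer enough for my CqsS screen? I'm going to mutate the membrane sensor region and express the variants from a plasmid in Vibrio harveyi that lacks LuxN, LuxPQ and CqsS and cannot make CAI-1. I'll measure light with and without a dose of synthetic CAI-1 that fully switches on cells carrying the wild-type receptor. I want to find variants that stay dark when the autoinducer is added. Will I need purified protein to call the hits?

The luminometer is enough, and you can call these hits without purified protein.

A direct kinase assay becomes necessary when someone sees normal repression and concludes that a residue is unimportant for catalysis. Plasmid-expressed CqsS can be much weakened in vitro and still keep cells dark. Your question, however, is whether CAI-1 can lift repression, and the reporter shows that well. Unresponsive variants such as W33F and F158A are caught this way.

Here is how I would run it.

1. Include wild type, W33F or F158A, and empty vector on each plate. They show you a normal response, a failed response and unrepressed light, respectively.

2. Split each diluted culture into two wells. Add CAI-1 to one and the same volume of solvent to the other, so that each variant has its own baseline.

3. Grow the pairs together, then read luminescence and optical density. Subtract the blanks and divide light by density, because a well that barely grew will also look dark.

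4. Check that wild type is dark with solvent and bright with CAI-1. If it isn't, repeat the plate, since an inactive autoinducer stock would make every working receptor look like a hit.

5. Select variants that remain dark in both wells. Those that are bright in both are failing to repress, whether through lost activity or lost expression, and are not what you are after.

6. Retransform each candidate plasmid into fresh cells and retest it. This excludes host mutations that simply stop light production.

7. Sequence the confirmed candidates and run a CAI-1 dilution series to distinguish reduced sensitivity from no response across the range tested.

A hit need not have wild-type catalytic activity to meet your definition. Go ahead with the plate screen, and report the variants that reproducibly stay dark as unresponsive to CAI-1 at the concentrations you used.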